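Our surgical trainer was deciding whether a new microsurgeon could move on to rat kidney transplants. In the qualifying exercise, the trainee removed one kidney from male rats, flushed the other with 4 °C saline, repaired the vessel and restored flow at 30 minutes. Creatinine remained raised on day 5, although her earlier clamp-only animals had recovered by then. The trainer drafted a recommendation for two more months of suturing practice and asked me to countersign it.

The detail that stands out is the saline. Half an hour of warm clamping is mild, but a cold saline flush can raise the creatinine peak and prolong necrosis through day 5 even in skilled hands. One plausible reason is that unbuffered salt solution replaces blood just as sodium pumps fail, encouraging cells to swell. These records cannot separate that effect from poor suturing, so I would not sign yet.

Have her perform identical operations with saline and with histidine-tryptophan-ketoglutarate (HTK) preservation solution, both at 4 °C. HTK causes less injury and does best at that temperature, while saline at 15 °C is about as damaging as at 4 °C. Include shams, clamp-only rats and rats with vessel incision and repair but no flush, matching ischemia times. Measure creatinine at baseline and on days 1, 3 and 5, and score necrosis on days 3 and 5.

Poor recovery confined to saline implicates the fluid. Poor recovery after repair alone implicates the surgery. The evidence comes from small groups and other laboratories' results are mixed, so let this check decide.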